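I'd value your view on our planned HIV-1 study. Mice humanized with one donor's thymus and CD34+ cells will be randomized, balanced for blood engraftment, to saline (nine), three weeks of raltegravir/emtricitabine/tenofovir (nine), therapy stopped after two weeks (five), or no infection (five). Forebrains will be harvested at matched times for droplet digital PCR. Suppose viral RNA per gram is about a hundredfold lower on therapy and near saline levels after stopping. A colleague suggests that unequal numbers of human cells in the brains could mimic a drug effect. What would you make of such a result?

The PCR counts viral RNA, so I expect it to reflect how many infected human cells are present, how much each transcribes, and any virus in trapped blood.

If the drugs did nothing, could engraftment produce this pattern? Treated brains would need something like a hundredfold fewer host cells, while the interruption group happened to match saline. Blood engraftment is an imperfect guide to brain engraftment, and individual mice might differ severalfold, but with one donor and randomization such a group difference is very unlikely. Untreated infection also tends to deplete CD4 cells, which would narrow the gap. Any reduced recruitment of cells into the brain during therapy would itself be a treatment effect.

Trapped blood makes up roughly a percent or two of unperfused brain and could contribute appreciably at high viraemia. That affects where the RNA came from, though it would still reflect drug action. I'd perfuse and measure plasma virus at harvest to bound it.

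I would read the result as real suppression by therapy, with rebound after withdrawal. A human-specific genomic assay on the same tissue would answer your colleague cheaply, but I wouldn't expect it to change that conclusion. The rebound alone would not distinguish virus persisting in brain from reseeding by blood.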